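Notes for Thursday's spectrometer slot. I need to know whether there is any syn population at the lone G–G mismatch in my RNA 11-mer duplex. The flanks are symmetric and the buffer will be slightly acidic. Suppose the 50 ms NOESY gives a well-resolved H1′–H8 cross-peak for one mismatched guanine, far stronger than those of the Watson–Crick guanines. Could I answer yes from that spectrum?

Cross-peaks at short mixing times come mainly from direct transfer between nearby protons, before much magnetization can be relayed through others. A syn guanine holds H8 close to its own H1′, so its peak builds up quickly.

When would I distrust this measurement? At pH 5.4, short duplexes with a mismatch like mine can have broad aromatic and NOESY peaks, probably because the guanines keep swapping syn and anti positions in a Hoogsteen pair. The danger there is that I would see a feeble NOE and wrongly call the base anti.

But the peak I am considering is strong. It is also resolved, so overlap isn't inflating it, and 50 ms leaves little time for spin diffusion. It indicates a syn population whether or not the pair exchanges. That is all I am asking, and trapping one orientation with a modified base would add nothing to the answer.

If I get that peak, I'll integrate it against the Watson–Crick guanines as usual and report a syn population at the mismatch.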